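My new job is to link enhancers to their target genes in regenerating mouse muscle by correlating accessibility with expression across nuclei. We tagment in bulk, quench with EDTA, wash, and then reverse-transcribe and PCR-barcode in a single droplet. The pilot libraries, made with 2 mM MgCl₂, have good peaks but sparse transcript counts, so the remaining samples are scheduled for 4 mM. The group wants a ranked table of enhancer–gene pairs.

These correlations need clean peaks, and 4 mM alone would buy transcripts at the cost of ATAC background. Tn5 and loose adapters seem to survive quenching and washing, allowing fresh cutting and stray priming inside droplets. I will keep 4 mM but supplement the master mix with unamplifiable decoy duplex (1 µM final) and a 3′-blocked adapter-complementary oligonucleotide (0.5 µM final). Before committing the samples or ranking pairs, I will confirm on a split preparation, at equal depth, that the fraction of reads in peaks approaches the 2 mM value and the RNA gain remains.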